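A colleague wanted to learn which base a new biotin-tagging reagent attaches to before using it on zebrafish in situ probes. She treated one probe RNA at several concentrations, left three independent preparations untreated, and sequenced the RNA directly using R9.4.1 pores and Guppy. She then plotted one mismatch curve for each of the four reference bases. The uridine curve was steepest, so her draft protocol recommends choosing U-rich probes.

The recommendation is premature. This pore and caller miscall uridine most readily, and biotin on cytidine can also make the uridine curve steepest.

She should reanalyze the probe site by site. From each site's treated mismatch fraction, she should subtract its average untreated fraction, then sort by the remainder. Next she should compare the base composition of the top 5% with that of the bottom 5% and the full probe. A base overrepresented in both comparisons is the probable target. Because this reagent is untested, she should also check the analysis on known biotinylated standards.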